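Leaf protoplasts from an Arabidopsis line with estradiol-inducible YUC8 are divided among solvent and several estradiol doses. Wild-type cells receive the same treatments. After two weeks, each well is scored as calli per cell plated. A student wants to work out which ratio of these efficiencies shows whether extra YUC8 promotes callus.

A quick induced-to-solvent ratio can label a helpful gene inhibitory. Let W(d) be wild-type efficiency at dose d, and G(d) the transgene's fold effect. The line yields T(d) = W(d)G(d). If estradiol itself is inert, T(d)/T(0) = G(d)/G(0), which equals G(d) only when G(0) = 1. Leaky expression can push G(0) above 1, shrinking every such ratio. Instead, calculate G(d) = T(d)/W(d) within each isolation at every dose, including zero. If G(0) exceeds 1, check transcript levels and an independent line before crediting leakage.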